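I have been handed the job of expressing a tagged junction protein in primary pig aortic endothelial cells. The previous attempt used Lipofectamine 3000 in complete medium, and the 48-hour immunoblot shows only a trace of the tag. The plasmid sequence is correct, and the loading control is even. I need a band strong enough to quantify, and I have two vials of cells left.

More plasmid is tempting, but cytosolic DNA probably triggers an interferon response through TBK1 and IKKε that suppresses expression. I will use only 2.5 µg DNA per million cells and add their inhibitor, MRT67307, at 5 µM just before the complexes. At 4 hours I will rinse and **add the inhibitor again** in fresh complete medium, because brief treatment fails. I will wash it out at 24 hours and harvest at 48. The four- to fivefold gain applies to human aortic cells, so I will titrate from zero to 5 µM in mine.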